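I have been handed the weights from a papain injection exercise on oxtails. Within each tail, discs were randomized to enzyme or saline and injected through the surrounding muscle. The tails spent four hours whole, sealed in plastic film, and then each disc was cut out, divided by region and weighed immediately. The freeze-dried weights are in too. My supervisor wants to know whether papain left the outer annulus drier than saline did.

Is saline a fair reference? I know it can mislead when discs are stripped of soft tissue and left to swell freely in culture. The control outer annulus can then rise above its fresh water content, making papain samples look dry although they remain near native. That design needs day 0 discs from the same animals to show who moved. Labs differ on whether it happens, so anyone culturing discs should check fresh tissue against their controls.

These discs, though, stayed inside wrapped tails until weighing. They never sat in medium, so there was no bath to swell in. Both groups received an injection, and the ordinary comparison answers the question.

I will calculate 100 × (wet − dry)/wet for each piece and estimate papain minus saline with tail as a blocking factor. I will keep the regions apart and adjust the confidence intervals if I test all three. If the outer annulus interval lies below zero, I will report that papain lowered its water content relative to saline.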